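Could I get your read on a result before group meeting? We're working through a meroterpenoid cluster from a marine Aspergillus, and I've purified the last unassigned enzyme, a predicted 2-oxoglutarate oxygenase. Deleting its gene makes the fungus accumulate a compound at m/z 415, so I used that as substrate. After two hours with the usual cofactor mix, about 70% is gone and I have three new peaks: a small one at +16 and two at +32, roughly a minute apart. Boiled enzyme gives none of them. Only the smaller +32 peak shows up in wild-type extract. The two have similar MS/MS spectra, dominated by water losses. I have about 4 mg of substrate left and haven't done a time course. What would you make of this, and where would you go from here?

My best bet is that the smaller +32 peak is the natural product and the larger is an isomer formed in your assay. The +16 could be an intermediate or a shunt product. Water losses won't distinguish two hydroxylations from O2 addition, so I'd present three possibilities, likeliest first:

- The product rearranges. If it's an endoperoxide, free Fe(II), kept reduced by ascorbate, could isomerize it. Leave out the iron, since what copurifies with the enzyme may be enough. Less ascorbate and shorter incubations may also help.
- The larger peak is a true intermediate that the fungus consumes. Feeding it to mutant lysate should reveal onward conversion.
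- The enzyme makes both directly, which would give a constant ratio from the start.

First, run a time course with and without added iron at 2, 5, 15, 30, 60 and 120 minutes, quenching with EDTA and cold acetonitrile. At 100 µM in 50 µL, each point costs only 2 µg. If omitting iron kills activity, titrate it back up to about one equivalent per enzyme. Alongside this, incubate the smaller +32 compound, collected from wild type, in buffer with and without cofactors. Conversion without enzyme would establish the artifact, which your boiled control can't do because it never contained product.

Then refeed the +16 peak, since conversion to +32 would support sequential oxidations. Save about 3 mg for NMR scale-up until conditions favor the wild-type peak, even at lower conversion, and confirm that match by HRMS and co-injection.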